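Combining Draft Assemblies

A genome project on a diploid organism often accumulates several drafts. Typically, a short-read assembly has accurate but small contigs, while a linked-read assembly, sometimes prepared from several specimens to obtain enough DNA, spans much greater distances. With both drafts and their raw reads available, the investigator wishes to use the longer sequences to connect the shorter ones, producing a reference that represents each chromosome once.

Judge the likely outcome by the most redundant input, even when it serves only as a guide. Scaffolders can import or repeat sequence as well as order it. A guide holding both haplotypes, such as Supernova's megabubbles export, can therefore leave many or most complete BUSCOs falsely duplicated, however clean the original contigs were. Pooling probably aggravates this.

The remedy is to sequence one specimen, export it in pseudohap2 style, and use a single pseudo-haplotype. Since even this may retain surplus allelic copies, called haplotigs, examine it for three signs: duplicated BUSCOs, regions with half the normal read depth, and a length above the k-mer estimate for that specimen. Exclude scaffolds below 250 bp from the total. Agreement with flow cytometry offers no assurance, because that measurement includes repeats that never assemble. Where haplotigs are indicated, apply Purge Haplotigs and repeat the examination before scaffolding.

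Evidence for the size of the effect is narrow, and a scaffolder that neither imports nor repeats sequence should add no copies. Establish how yours behaves by comparing duplication and length in its inputs and output.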